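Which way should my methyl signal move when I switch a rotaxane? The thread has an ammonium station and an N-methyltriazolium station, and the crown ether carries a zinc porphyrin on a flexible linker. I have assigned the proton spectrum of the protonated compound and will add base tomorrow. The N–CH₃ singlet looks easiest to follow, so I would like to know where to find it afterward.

Look about 0.6 ppm downfield of its present position. Shuttles with plain crowns would lead you to look upfield, because the arriving ring shields the methyl, but yours is probably strongly shielded already.

Electrostatics and π-stacking favor a tightly folded protonated dication, with the porphyrin lying near the vacant triazolium. Base sends the crown onto that station and loosens the fold. The methyl then loses more shielding from the porphyrin than it gains from the crown.

Judge the switching from three other signals. The triazolium C–H should move by about +1.5 ppm, its adjacent CH₂ by +0.7 ppm, and the CH₂ groups flanking the ammonium by −1.2 ppm, where positive means downfield. If these agree, the ring has moved.

The pattern is known for only a narrow family of compounds, and the folding explanation comes mainly from calculations, so trust the direction more than the size. You can check by switching a porphyrin-free analogue, whose methyl should go upfield.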